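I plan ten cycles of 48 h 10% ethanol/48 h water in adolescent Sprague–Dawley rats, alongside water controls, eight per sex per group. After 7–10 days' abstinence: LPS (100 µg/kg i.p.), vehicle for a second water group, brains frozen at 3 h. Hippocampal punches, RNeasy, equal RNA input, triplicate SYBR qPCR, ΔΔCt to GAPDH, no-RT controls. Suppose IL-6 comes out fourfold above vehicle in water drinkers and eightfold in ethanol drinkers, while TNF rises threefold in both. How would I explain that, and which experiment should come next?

The simple reading is that adolescent ethanol leaves a cytokine-selective change, with twice as much hippocampal IL-6 mRNA after LPS and no difference in TNF.

Could GAPDH be moving instead? An LPS effect shared by both drinking groups would cancel between them. To create the gap, GAPDH would have to halve specifically in ethanol rats, which would also push TNF to sixfold unless TNF happened to halve too. With equal RNA input, it would also appear as a GAPDH Ct about one cycle later. Matching TNF responses make that explanation unlikely.

The IL-6 difference could arise through stronger induction, slower shut-off or a raised resting level, since both groups are compared with water-vehicle rats. Next I would cross drinking history with LPS or vehicle, adding the ethanol-vehicle group, and sample both sexes at roughly 1, 3 and 6 h for IL-6 mRNA and protein. That will separate those mechanisms. The finding to build on stands: prior ethanol leaves IL-6, but not TNF, higher three hours after challenge.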